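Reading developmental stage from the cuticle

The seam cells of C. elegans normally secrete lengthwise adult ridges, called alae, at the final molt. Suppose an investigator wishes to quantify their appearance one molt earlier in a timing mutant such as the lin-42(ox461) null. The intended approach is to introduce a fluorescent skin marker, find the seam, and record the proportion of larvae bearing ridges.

The choice of marker can decide the answer. Although essentially all unmarked ox461 larvae form early alae, scm::gfp (wIs51) nearly abolishes them, and mlt-10::gfp (mgIs49) reduces their frequency to about one in four. Score this null unmarked, by differential interference contrast, or use elt-5::his-24::mCherry (gaIs233), which preserves the frequency.

Other pairings of mutant and reporter need not behave alike. For each, compare at least 20 marked and 20 unmarked mutants, well fed and matched in stage. Adopt the marker only if the proportions with any alae and with complete alae both agree.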